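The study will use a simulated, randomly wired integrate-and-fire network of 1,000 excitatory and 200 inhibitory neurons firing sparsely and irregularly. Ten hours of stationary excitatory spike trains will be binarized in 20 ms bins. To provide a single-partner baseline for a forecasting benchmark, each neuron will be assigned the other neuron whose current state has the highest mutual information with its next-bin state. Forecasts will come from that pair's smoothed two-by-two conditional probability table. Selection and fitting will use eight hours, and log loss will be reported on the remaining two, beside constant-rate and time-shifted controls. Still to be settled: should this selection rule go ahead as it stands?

The first consideration is whether the selection criterion matches the score. For a given target, the training log loss of a fitted conditional table equals the entropy of its next state minus the mutual information with the partner. That entropy is identical across candidates, so maximizing information minimizes loss, apart from smoothing. Candidates differ in firing rate as well as coupling, but a partner that fires more often and thereby informs more forecasts deserves its advantage.

Sparse firing could nevertheless leave the tables poorly estimated. Eight hours provide 1.44 million bins, and at an illustrative rate of one spike per second, two independent neurons would yield about 580 counts in the rarest cell. Light smoothing would barely alter such a table. Nearly silent neurons will have noisier estimates, but smoothing keeps their losses finite, and they contribute little to the total.

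The chosen partner also differs from the constant-rate control in being the best of 999 candidates. Chance alone would give that winner a training gain of roughly four millionths of a nat per bin, so very weak partners may be misranked. However, this advantage does not carry into the 360,000 held-out bins, where forecasts and controls are scored on equal terms. Stationarity removes systematic drift between the two periods, and time shifting preserves firing rates while breaking the alignment on which prediction depends.

Finally, the winner may reflect shared input or population fluctuations, and fast synaptic effects may fall largely within a single 20 ms bin. Both would matter if the pairs were interpreted as anatomical connections. A forecasting baseline makes no such claim, and any dependence available before the predicted bin is legitimate. A small gain over constant rate would simply describe how little one neuron reveals at this resolution.

The selection rule will go ahead as it stands. Confidence in its suitability is high, since it optimizes the reported loss within the intended model class and is evaluated on separate data.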